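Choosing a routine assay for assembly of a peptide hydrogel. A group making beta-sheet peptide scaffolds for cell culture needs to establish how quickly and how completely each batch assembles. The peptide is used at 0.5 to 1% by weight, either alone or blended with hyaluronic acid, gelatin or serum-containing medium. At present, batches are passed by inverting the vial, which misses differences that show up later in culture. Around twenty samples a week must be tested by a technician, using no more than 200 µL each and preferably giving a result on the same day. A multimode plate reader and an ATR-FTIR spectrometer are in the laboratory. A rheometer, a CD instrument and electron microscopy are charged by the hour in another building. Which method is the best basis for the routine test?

Use thioflavin T kinetics on the plate reader, which follows all your samples in parallel within a day.

1. Run triplicate 50 µL gels with 20 to 50 µM dye, sealed at 37 °C, reading at 440/485 nm every two minutes from triggering assembly.
2. Compare half-time and plateau with a good reference batch in the same formulation. Include peptide-free blanks, since serum and the polymers can alter the signal.
3. Base batch acceptance on peptide in a defined buffer, with limits set from known good and poor batches.

The plateau measures only relative completeness, so validate it initially against the ATR-FTIR beta-sheet band near 1620 cm⁻¹ and one rheometer session. If your peptide responds poorly to the dye, use FTIR instead, although water, gelatin and serum require careful subtraction.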